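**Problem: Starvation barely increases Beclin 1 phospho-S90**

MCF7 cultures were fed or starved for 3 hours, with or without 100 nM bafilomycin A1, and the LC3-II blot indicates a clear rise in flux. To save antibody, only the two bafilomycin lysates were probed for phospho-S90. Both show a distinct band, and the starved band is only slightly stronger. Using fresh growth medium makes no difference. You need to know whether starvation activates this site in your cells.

**Likely cause:** Bafilomycin at this exposure triggers S90 phosphorylation on its own, so your fed control is already stimulated.

**Remedy:** Blot all four lysates and normalize phospho-S90 to total Beclin 1. Judge starvation by dividing the untreated starved value by the untreated fed value. Separately, divide treated fed by untreated fed to measure the drug's contribution.

**Check:** Reactive oxygen species are implicated, though support is limited. Give extra fed cultures 5 mM N-acetylcysteine for 1 hour before bafilomycin or vehicle. If the induced band disappears, an oxidative cause is likely.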